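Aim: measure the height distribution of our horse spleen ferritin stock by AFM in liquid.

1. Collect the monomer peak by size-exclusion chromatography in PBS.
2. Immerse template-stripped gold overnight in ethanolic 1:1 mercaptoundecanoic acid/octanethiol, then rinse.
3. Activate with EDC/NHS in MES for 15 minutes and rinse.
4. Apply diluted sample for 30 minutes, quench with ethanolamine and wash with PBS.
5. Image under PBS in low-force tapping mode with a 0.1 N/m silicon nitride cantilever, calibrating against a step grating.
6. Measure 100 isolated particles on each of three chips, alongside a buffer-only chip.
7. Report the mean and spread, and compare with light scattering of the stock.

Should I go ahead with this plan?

Ferritin is a fairly rigid shell roughly 12 nm across, so I'm looking for anything that would shift or broaden a height of that size. My first thought is the substrate. Template-stripped gold with a thiol monolayer should have roughness well below a nanometre. The two thiols differ slightly in length and might form small domains, but those steps would be only a few tenths of a nanometre, which is minor against the particle.

Could the coupling fail or distort the protein? Ferritin is negatively charged in PBS, so attraction to the carboxyl surface will be weak, and NHS esters hydrolyse over time. However, the shell offers many lysines, thirty minutes is a reasonable reaction window, and sparse coverage is what you want. Rinsing away EDC before adding protein prevents particles from being cross-linked to each other, and PBS has no competing amines. Octanethiol adds some hydrophobic character, but I wouldn't expect that to flatten such a stable cage.

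Tip effects also deserve a look. Tip broadening inflates width while leaving the height of an isolated particle largely intact. Compression could lower heights somewhat, but a soft cantilever at low force is the appropriate way to limit it, and the salt in PBS screens long-range electrostatic forces. Variable iron loading should matter little, because the mineral sits inside the shell.

Finally, light scattering will probably give a larger size, since it measures a hydrodynamic diameter and gives extra weight to any oligomers in the stock. Your heights describe the monomer fraction, so a modest gap would be expected and would not undermine them. The buffer-only chip will show whether debris could be mistaken for particles.

I don't see a risk here that justifies altering the method, and I'm fairly confident it will give a sound monomer height distribution. I would go ahead as planned.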